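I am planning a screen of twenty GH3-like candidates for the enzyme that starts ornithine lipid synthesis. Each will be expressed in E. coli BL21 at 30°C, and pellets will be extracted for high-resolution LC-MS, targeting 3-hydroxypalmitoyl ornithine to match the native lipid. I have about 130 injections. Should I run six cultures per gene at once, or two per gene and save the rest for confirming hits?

Best answer. Drift is the standard concern over that many injections, but it matters little when you only want to identify which genes give a product.

Both schedules assume that the host will hand each enzyme what it needs. If it does not, the failure repeats in every replicate, and consistency makes the false negative more convincing. A GH3-like enzyme that works well in supplemented lysate can give nothing detectable in living E. coli, probably because the cells hold little free fatty acid. Six cultures could agree on the wrong answer, while the staged plan could leave you nothing to confirm. Your single target adds a second risk, since the mature lipid need not reveal the best assay substrate. All this rests on one enzyme, but that is enough to distrust a blank.

Spend the first round on crude lysates. Use 100 µL extract at about 1.5 mg/mL per 200 µL reaction, with Tris at pH 8, 5–10 mM ATP, 10 mM MgCl₂, ornithine and fatty acid sonicated with Triton X-100. Incubate for 30–60 minutes at 30°C, and pool several extracted reactions per injection. Test palmitate and 3-hydroxypalmitate separately, as the hydroxy acid can be far weaker. Twenty candidates plus empty vector, with two acids and two independent extracts, take 84 injections. Keep the remainder for repeating hits without ATP, magnesium or fatty acid.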